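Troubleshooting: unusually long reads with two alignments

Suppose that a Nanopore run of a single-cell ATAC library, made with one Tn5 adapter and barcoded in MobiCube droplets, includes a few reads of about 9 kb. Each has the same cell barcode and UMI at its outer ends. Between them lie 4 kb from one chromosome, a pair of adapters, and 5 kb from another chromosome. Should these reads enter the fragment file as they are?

No. Handle them as ordinary concatemers, by splitting or dropping them.

Identical UMIs alone would be a poor reason to reject a read. In GM12878 dscNanoATAC libraries, which use this chemistry, about four in five reads with two barcodes have the same UMI at each end, and rejecting them sacrifices about half of the usable data. Those reads are worth keeping when they hold one insert that aligns once.

Here, however, adapters sit in the middle of the read, separating two inserts. The outer ends therefore do not bound one genomic fragment, however the pieces became joined and whatever their tags say.

To clear the problem, search each read for internal adapters in both orientations. If you want to recover the pieces, cut at those adapters and process each piece separately. Require it to carry its own whitelisted cell barcode and pass your usual alignment filters, then deduplicate by cell and coordinates. With only a few reads affected, recovery adds little, so drop them and build the fragment file from the rest.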